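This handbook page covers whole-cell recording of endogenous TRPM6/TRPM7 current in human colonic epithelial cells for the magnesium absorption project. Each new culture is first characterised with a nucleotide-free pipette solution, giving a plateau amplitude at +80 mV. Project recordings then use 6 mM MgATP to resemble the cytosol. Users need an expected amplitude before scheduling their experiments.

1. Multiply the nucleotide-free amplitude by 1/(1 + ([MgATP]/3.2)^1.8), using mM. Expect about a quarter at 6 mM, because native TRPM6 only doubles the IC50, from roughly 1.5 mM. The insensitivity reported after overexpression would mislead you here.
2. Interleave both solutions at matched free Mg2+, which inhibits separately. The parameters come from mouse trophoblast stem cells alone, so titrate MgATP and refit if your ratio differs.
3. Set cell numbers from the 6 mM recordings, because leak and noise take a larger share of small currents.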